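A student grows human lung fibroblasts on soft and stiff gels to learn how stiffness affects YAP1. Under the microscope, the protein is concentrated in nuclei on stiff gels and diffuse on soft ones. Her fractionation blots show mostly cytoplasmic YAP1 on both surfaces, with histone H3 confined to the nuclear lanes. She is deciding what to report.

**Does the blot show that stiffness has no effect?**

No. Ordinary fractionation, checked by imaging, normally suits localization, but her mismatch suggests that YAP1 washed out of the nuclei. H3 binds too tightly to reveal such loss.

**What should she do next?**

She should crosslink before lysis, as she would for any harshly washed YAP1 chromatin preparation. Rinsed cells receive fresh 1 mM DSP in PBS for 30 minutes at room temperature, then 30 mM Tris pH 8.0 for 15 minutes. She rinses, lyses in reductant-free detergent buffer with 6 M guanidine, and spins at 15,000 × g for 10 minutes at 4°C. After five PBS washes, she sonicates the pellet in LDS buffer with DTT and heats it at 70°C for 10 minutes to release the crosslinks.

**How will she know whether it worked?**

At equal cell equivalents, pellets should keep YAP1, lose most actin and follow the imaging trend. Laboratories report mixed results for unclear reasons, so she must compare samples without DSP. Insolubility alone will not prove chromatin binding.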